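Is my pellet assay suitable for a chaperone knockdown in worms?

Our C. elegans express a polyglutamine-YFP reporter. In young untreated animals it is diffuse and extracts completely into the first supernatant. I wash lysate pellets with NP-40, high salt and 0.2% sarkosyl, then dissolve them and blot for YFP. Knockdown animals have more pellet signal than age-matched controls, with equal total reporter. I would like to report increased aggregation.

Yes, that reading is reasonable. Gentle washes become misleading when a protein normally sits on something large, such as F-actin, because its working pool then sediments alongside any aggregates. Such targets need harsher extraction, checked for removal of the partner and retention of a known aggregate.

Your reporter extracts completely in its normal state, so it has no such pool. Keep your protocol, since stronger washing could cost you real aggregates. Compare pellet-to-total ratios across independently grown populations, and report the increase in insoluble reporter as evidence of greater aggregation.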